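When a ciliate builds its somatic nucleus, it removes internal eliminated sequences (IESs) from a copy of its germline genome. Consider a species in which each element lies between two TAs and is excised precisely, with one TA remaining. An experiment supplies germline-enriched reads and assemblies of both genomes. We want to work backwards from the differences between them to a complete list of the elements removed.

One excision leaves one TA. Two excisions separated by s retained bases therefore leave a TA, the spacer and another TA. If the elements have lengths a and b, each counting one TA, the germline is longer by a + b.

When s is tiny, the aligner cannot anchor between them and draws one gap. Yet deletion between the outermost TAs removes a + b + s + 2 bases. That is s + 2 too many, so an exact-junction filter generally rejects both elements.

The remedy follows by reversing these events. Revisit rejected insertions and unexplained pileups of read-alignment ends, reassembling where necessary. Find two neighbouring somatic TAs, letting s run from 1 to the aligner's resolution limit, and locate the same motif within the germline segment. This defines two parts. Both must be TA-bounded and reach the smallest confident IES size, a + b must equal the net insertion, and their removal must yield the exact somatic sequence.

Chance can also satisfy these conditions, and the error rate is unmeasured. Flag competing solutions, demand reads across the spacer and outer junctions, and sequence selected sites from independent DNA.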